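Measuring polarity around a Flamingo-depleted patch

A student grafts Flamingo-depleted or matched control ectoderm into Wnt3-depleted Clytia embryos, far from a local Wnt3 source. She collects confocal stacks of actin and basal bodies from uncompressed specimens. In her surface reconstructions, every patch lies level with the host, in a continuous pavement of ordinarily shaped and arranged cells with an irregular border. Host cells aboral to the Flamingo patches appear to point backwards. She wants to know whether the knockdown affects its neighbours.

Begin with the shape of the tissue, which here permits a straightforward comparison. A graft can act as an aboral pole regardless of its knockdown when it heals incompletely, leaving a protrusion, a rosette or a smooth boundary encircled by stretched cells. The student's reconstructions show none of these. She can therefore keep all her embryos and measure polarity as usual.

For each cell, she marks the apical centroid and the basal body, and subtracts the first position from the second to obtain Δx and Δy. She counts cells with offsets under 1 µm separately as unpolarised. For the others she calculates θ = atan2(Δy, Δx), with the positive x axis directed orally, so that normal cells lie near 0° and reversed cells near 180°.

She then divides each embryo into the patch and its oral, lateral and aboral surroundings. In each region she averages cos θ to obtain C and sin θ to obtain S. The mean direction is atan2(S, C), and the circular variance, 1 − √(C² + S²), describes the spread. She compares these values between treatments with the embryo as the replicate, because adjacent cells influence one another.

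She also notes each patch's distance from the Wnt3 source. A nearby source can mask reversal, but her patches were placed well away from it.

Flamingo depletion is expected to leave oral and lateral neighbours normal, while polarity detours around the patch and reverses on its aboral side. Many cells inside may be unpolarised. If her measurements show this and the controls do not, she should conclude that the knockdown alters neighbouring polarity. The expected pattern rests on little evidence, so the usual confirmation is worthwhile: she injects morpholino and tracer into one blastomere at about the 16-cell stage and looks for the same effect around the labelled clone.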